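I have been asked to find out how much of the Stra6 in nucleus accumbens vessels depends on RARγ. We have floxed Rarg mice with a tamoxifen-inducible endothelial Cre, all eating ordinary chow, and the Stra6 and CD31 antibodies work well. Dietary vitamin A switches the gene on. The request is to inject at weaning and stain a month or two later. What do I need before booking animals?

I need different food first. Chow will have induced Stra6 before I inject, and expression can linger for weeks, making RARγ look dispensable. Waiting longer may not clear it, so deletion must precede induction.

I'll feed dams a vitamin A-free diet from embryonic day 14 and wean their pups onto it. Knockouts and Cre-negative littermates get tamoxifen at four weeks, then 14,000 IU/kg vitamin A at five, which brings the control signal back. At six weeks I'll compare how far staining has risen in each genotype above littermates left depleted.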